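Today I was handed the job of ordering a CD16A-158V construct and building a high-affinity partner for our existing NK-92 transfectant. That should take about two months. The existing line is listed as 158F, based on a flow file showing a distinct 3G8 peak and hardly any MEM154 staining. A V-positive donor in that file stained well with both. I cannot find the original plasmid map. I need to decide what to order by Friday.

Ordinarily I would read weak MEM154 as F, but V transfectants can look identical, probably because they carry much less receptor than donor NK cells. The donor control therefore cannot validate this label, and I could spend two months building a second V line. Before ordering, I will sequence the line's CD16A cDNA across residues 48 and 158, with parental cells and a control lacking reverse transcriptase. Meanwhile, residue 158 is undetermined. If it reads V, I will accept that despite the staining and order the F construct instead.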